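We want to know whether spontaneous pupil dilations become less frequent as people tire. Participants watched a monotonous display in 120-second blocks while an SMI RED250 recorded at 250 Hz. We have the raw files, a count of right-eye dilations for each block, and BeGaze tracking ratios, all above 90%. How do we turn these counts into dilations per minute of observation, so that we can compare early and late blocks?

A dilation can be counted only while the pupil is measured, so the rate depends on that time.

Divide a block of duration T into measured time M, blink-labeled time B, and other loss L. SMI's ratio R does not penalize blinks, so, as a fraction, it is approximately (M + B)/T. Hence R × T overshoots M by about B.

Ordinary blinks last a few hundred milliseconds, which would keep B small. However, SMI's blink detection apparently has no maximum duration, so B can absorb long dropouts. If a third of the credited time is empty, the rate comes out a third too low. More dropouts late in the session would mimic fatigue.

M must therefore come from the raw samples. Before interpolation, count the right-eye samples, N, with a positive diameter and no blink label. Then M = N/250, and coverage is M/120. Exclude blocks with poor coverage or, as an adjustable starting rule, any blink over 5,000 ms.

Trim 100 ms from both sides of blinks, finish cleaning, and recount to obtain usable seconds U. With D dilations in those stretches, the rate is 60D/U.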